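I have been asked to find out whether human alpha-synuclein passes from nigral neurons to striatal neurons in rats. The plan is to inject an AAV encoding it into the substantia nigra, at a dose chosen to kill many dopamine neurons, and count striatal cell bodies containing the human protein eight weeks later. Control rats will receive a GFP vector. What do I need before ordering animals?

My GFP rats will keep their axons, so they cannot tell me what escapes a dying projection. In the mouse lateral perforant pathway, degeneration caused by AAV-delivered P301L tau lets a co-injected reporter appear in target neurons, although reporter alone stays put even at a higher dose. Vector probably leaks from dying terminals, though leaked protein might also be taken up. That is established for tau in mice, but I cannot assume my rats are exempt.

I need GFP plus synuclein vector compared with GFP plus a harmless vector, matched for reporter dose, total particles, capsid, promoter and timing. I will measure nigral survival and terminal loss too.

Striatal GFP mainly in degenerating animals would reveal a nonspecific route. Similar labeling in both groups would suggest spillover or transfer from intact axons. If only synuclein appears, GFP may just be harder to detect, so I will test those cells for transgene RNA before naming a mechanism.

I am ordering both groups. If GFP turns up in striatal neurons, I will not count synuclein-positive cells as specific propagation.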